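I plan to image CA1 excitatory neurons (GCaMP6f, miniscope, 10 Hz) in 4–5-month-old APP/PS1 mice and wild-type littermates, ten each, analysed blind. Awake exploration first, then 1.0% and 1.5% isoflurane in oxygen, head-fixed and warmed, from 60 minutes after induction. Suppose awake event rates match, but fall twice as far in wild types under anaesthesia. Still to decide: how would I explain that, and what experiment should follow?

My first thought is whether both genotypes receive the same effective dose. Isoflurane passes from vaporiser to lungs, blood and brain, with some diverted into muscle and fat and very little metabolised. Different breathing would change how quickly the brain equilibrates, but by 60 minutes it should be near its plateau in both groups. A twofold difference in suppression would need a substantial, persistent exposure or carbon dioxide difference, which seems unlikely in warmed littermates this young. I would log breathing and allow equilibration after changing concentration. Different neural sensitivity to the same dose would be part of the phenotype.

Next I follow the signal from spikes to calcium, fluorescence and detected events. Isolated spikes often get lost, bursts merge into single events, and silent cells vanish if I identify cells separately in each recording. Matching awake rates argue against a large general detection bias, and tracking the same cells throughout keeps the silenced ones in the denominator. Still, a change in bursting could affect the size of the gap, so I would report calcium events rather than firing rates.

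I would read the result as impaired suppression of CA1 activity in APP/PS1 mice, a state-dependent hyperactivity that waking exploration conceals. Weaker inhibition or altered regulation of excitability could explain it, though imaging cannot choose between them. Next I would record CA1 single units and field potentials, with EEG and EMG, across waking, natural sleep and isoflurane. That would confirm the difference in actual spikes and show whether it extends to non-REM sleep.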